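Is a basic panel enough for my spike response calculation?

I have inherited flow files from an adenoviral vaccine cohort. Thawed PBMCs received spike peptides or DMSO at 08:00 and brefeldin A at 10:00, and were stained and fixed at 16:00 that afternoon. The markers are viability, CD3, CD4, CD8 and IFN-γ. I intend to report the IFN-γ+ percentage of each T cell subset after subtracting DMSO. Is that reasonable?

Rejecting these files for lacking MAIT and γδ markers would waste good data. Those exclusions become essential in cultures lasting around 24 hours, when IFN-γ from specific T cells activates MAIT, γδ and NK bystanders, creating a signal that neither DMSO subtraction nor CD69 gating removes.

Your cells were fixed after eight hours, when spike-induced IFN-γ still comes essentially from conventional T cells. Go ahead as planned: gate live CD3+ singlets, then CD4 or CD8, then IFN-γ, and subtract each donor's DMSO percentage from their peptide percentage.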